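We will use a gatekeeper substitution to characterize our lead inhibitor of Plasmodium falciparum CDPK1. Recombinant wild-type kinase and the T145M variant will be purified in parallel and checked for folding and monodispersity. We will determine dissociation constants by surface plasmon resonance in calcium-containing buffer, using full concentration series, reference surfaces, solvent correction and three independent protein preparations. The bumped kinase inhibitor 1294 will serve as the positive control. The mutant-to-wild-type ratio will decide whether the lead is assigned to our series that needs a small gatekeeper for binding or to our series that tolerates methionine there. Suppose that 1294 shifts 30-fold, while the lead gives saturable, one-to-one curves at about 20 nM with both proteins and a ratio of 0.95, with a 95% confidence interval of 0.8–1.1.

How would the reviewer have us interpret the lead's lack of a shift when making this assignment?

The confidence interval of 0.8 to 1.1 makes this an informative result. It allows at most about a ten percent weakening of binding when threonine is replaced by methionine, whereas a compound that needs the space beside a small gatekeeper should lose affinity many times over.

The first concern with an unchanged affinity would be that the substitution had failed to obstruct the pocket, or that the proteins had been mixed up. The 30-fold shift with 1294 answers both and shows that the immobilized kinases report gatekeeper dependence in this buffer. General damage to the variant is equally hard to sustain, given the folding checks and its 20 nM binding of the lead across independent preparations.

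Nonspecific adsorption or a solvent mismatch could produce similar signals on both surfaces. Neither is a good explanation for saturable, one-to-one binding after reference subtraction and solvent correction. I also considered whether an instrumental limit could make two different affinities look alike. However, 20 nM is comfortably within the usual range of the method, and transport limitation would be unlikely to turn a large affinity difference into such close agreement over full concentration series.

The data do not establish where or how the lead binds. It might occupy the ATP site without entering the back pocket, accommodate the flexible methionine side chain, or bind elsewhere. Each of those possibilities is compatible with tolerating methionine, so the assignment does not depend on distinguishing them. Likewise, whether the lead kills parasites through CDPK1 is a separate claim that the applicants are not making here. Differences in ATP affinity between the proteins, which could complicate a comparison of inhibition values, do not confound this direct binding measurement.

I would read the lack of a shift, with high confidence, as showing that the lead does not require the small gatekeeper for binding. The applicants should assign it to the series that tolerates methionine, as their criterion provides.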